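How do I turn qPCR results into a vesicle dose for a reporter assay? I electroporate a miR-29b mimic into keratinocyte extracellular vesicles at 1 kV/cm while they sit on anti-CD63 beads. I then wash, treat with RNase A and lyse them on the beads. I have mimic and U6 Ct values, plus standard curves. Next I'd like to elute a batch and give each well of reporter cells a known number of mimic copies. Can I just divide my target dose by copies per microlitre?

You can't yet, because your count includes mimic adsorbed to the beads. Some of it survives washing and RNase A, so you could give your cells far less encapsulated RNA than you calculate. Tougher cleanup won't rescue the estimate. Make a new batch, blocking the beads before adding any mimic.

1. Start with washed vesicle-beads in half the intended volume of electroporation buffer. Give them 5 minutes at room temperature with poly(A) RNA at 25 µg/mL. It stays in, so check compatibility if your assay involves poly(A) tailing.
2. Top up with buffer and add mimic at 10 ng/µL.
3. Compare no pulse with short pulses at 1 and 3 kV/cm, as the higher field may load more. Multiply field by gap for the voltage, giving 600 V for 3 kV/cm at 0.2 cm. Try buffer first in case it arcs.
4. Transfer quickly to 5 mM EDTA and hold on ice for 45 minutes.
5. Use 200 µg/mL RNase A in Tris-EDTA for one magnetic wash, then fresh solution for 20 minutes of rotation at room temperature.
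6. Find enrichment from E_cargo^ΔCt_cargo / E_U6^ΔCt_U6, where E is amplification per cycle and ΔCt is unpulsed minus pulsed. Both tubes must share the same blocking and storage.

Three days at −20 °C in the RNase solution can trim background further, but may halve U6, so test a split sample before relying on it.

These starting values have little validation across systems. Check that carrier reduces unpulsed signal and that enrichment follows field strength. Run vesicle-free beads with a spike-in too, but don't subtract their signal, since they overestimate adsorption.

For dosing, measure the actual eluate, counting copies that resist nuclease alone but disappear when detergent is added. Divide your target dose by that concentration. Elution and functional delivery are untested for this procedure, so include unpulsed eluate in your reporter assay.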